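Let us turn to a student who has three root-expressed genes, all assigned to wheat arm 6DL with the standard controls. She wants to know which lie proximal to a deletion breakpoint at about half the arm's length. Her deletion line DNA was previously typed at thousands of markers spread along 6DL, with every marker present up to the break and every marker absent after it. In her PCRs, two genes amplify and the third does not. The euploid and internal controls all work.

Can she answer from one line? Think about when that gets us into trouble. If all we know of a deletion comes from the microscope, the chromosome may be carrying a little reattached piece of its far end. A gene on that piece amplifies, and we wrongly call it proximal. With such a stock, we would insist on finding the gene in lines with more distal breaks as well.

Now look at what she knows about this DNA. It has been typed densely along the entire arm. A retained piece would have appeared as an island of positive markers beyond the break, and there is no island. The structure that the extra lines would help her check has already been established, in the very material she is using.

So she reads the gel in the ordinary way. The two genes that amplify are proximal to the breakpoint. The third is distal, and her working controls tell her that its absence is meaningful. She records those three placements and moves on, without ordering any more lines.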